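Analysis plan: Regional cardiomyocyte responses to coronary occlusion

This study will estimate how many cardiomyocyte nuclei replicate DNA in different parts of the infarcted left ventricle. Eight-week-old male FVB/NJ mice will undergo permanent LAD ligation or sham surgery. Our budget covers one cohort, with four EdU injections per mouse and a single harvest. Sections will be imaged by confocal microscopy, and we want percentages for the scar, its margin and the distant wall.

Labeled nuclei arise when cells happen to be in S phase shortly after an injection, so the dosing dates largely determine the counts. Interstitial cells proliferate most in week one, whereas cardiomyocytes in this model peak around days 12–15. Dosing during the conspicuous early wound response would recover about a tenth of the peak signal or less.

**Schedule.** We will give 200 µg EdU intraperitoneally on days 12, 13, 14 and 15, and collect hearts on day 17. Any change of strain, sex, age, injury or treatment will first require a three-week pilot of staggered four-day windows, with matching doses and harvest delays.

**Tissue.** Five sections will be taken at 500 µm intervals, beginning at the ligature. We will apply a Tnnt2 intronic RNAscope probe with 20 probe pairs before EdU development. Sarcomeric staining will not define identity, because it can assign interstitial nuclei to adjacent muscle.

**Outcome.** For each mouse and zone, we will compute 100 × double-positive nuclei / all probe-positive nuclei. We anticipate only about 0.5% at the margin and 2% among surviving cardiomyocytes in the scar.

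**Precision.** A count of k positives carries a relative error near 1/√k. To approach 20%, we will aim for 5,500 border and 1,300 infarct nuclei per mouse and report any shortfall. Mice will be the statistical units.

**Quality checks.** Sham and remote cardiomyocytes should be nearly all negative, while interstitial EdU will verify delivery. If delivery succeeds but muscle near the injury is blank, we will revisit timing before declaring no response.

**Interpretation.** Evidence for the peak's position is sparse, and one cohort cannot confirm it, so estimates will apply to our window only. We will not infer division from EdU. A nucleus will be called mitotic only if phospho-histone H3 staining accompanies condensed chromosomes.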